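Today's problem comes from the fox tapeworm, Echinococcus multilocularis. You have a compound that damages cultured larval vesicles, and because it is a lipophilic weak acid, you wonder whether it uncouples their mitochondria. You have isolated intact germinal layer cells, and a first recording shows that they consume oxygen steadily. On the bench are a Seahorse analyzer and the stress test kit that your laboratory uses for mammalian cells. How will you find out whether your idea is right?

Your most important decision concerns the kit's last injection, rotenone plus antimycin A. In mammalian cells, it leaves about a quarter of the basal oxygen consumption rate, or OCR, which we subtract as non-mitochondrial. In these parasite cells, it may leave essentially everything, although FCCP still stimulates and depolarizes their mitochondria. Subtracting would leave you dividing by nearly zero, and demanding that the inhibitors abolish your compound's effect would make you reject a real uncoupler.

That observation comes from one laboratory and remains unexplained, so begin with a pilot. Attach roughly 100 µg of protein's worth of cells per well to adhesive-coated plates, in Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Compare the inhibitors with vehicle, and check the stocks on mammalian cells. If parasite OCR falls to a clear plateau, keep the usual correction. If it does not respond, drop both the injection and the subtraction.

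Next, titrate FCCP from 0.05 to 1.6 µM, expecting a peak around 0.4 to 0.5 µM. Titrate your compound separately, because it may need several times more.

Now record baseline, inject oligomycin to 1.5 µM, and give separate wells compound, FCCP or matched DMSO. From the readings immediately around that last injection, calculate (OCR after − OCR before) / OCR before. Check that the denominator stands well above cell-free background. Include both controls on every plate, run at least three independent experiments, and report concentrations alongside responses.

Finally, test membrane potential. Treat cells for one hour with compound, starting at 10 µM, or with FCCP or DMSO. Add 0.1 µM TMRE for 30 minutes, wash, and image about 30 aggregates per condition. Divide each aggregate's integrated fluorescence by its area. Dimmer aggregates together with higher OCR support uncoupling, even if the mitochondria look normal under the electron microscope.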